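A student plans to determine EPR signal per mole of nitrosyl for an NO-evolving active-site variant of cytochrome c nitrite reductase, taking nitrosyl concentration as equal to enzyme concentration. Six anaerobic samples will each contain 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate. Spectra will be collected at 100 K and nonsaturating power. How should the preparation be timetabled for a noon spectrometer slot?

Model answer: Power saturation, the familiar threat to quantitative EPR, is excluded by the chosen settings.

The timetable must deliver complete conversion to a species that falls apart while its source is in short supply. Wherever that is attempted, cycling depletes the source, and no choice of waiting time alone ensures completion.

Here NO dissociation wastes the dye, leaving half the sites or fewer as nitrosyl. The signal per mole would come out two- to threefold low. Moreover, variants may take over an hour to fill, probably because slow proximal ligand dissociation is what carries the reduction forward.

The schedule therefore needs an extra stage, in which excess NO donor pushes the equilibrium back toward the bound form. Mix samples at five-minute intervals from 9:30. Thirty minutes after mixing each, add alkaline DEANO stock to 1.8 mM and cap it. Freeze each anaerobically 60 minutes later, finishing at 11:25. On the previous day, confirm with 10 µM enzyme at the same ratios that the heme spectrum plateaus within that hour.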